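If people feel about as detached after mirror gazing as after a nature video, a hasty reader decides that the mirror does nothing. But solitary viewing in a dim room produces detachment too, possibly through passive immersion. Both groups have moved.

You could misjudge an antiviral coating just as easily. It may barely beat bare steel, because steel itself reduces recovery of some viruses during prolonged wet contact. Compare both with plastic, and the activity appears. The mechanisms differ, but each experiment has mistaken an active condition for zero.

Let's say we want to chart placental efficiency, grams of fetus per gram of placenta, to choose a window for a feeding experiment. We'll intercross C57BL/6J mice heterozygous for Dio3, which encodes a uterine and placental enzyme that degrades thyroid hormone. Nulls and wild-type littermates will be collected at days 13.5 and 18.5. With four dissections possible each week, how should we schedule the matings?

Before filling the calendar, notice that no group escapes the intervention entirely, and a change common to all groups is invisible among them. Gestation in a mutant mother is our dim room, our steel. At day 13.5 all genotypes have lighter bodies and heavier placentas, so we'd overlook a window in which efficiency is really low.

The wild-type littermates are affected too, probably hormonally, and so the schedule needs wild-type × wild-type pregnancies running beside the intercrosses. Aim each week for one dam from each cross at each age, matched for colony, maternal age and parity. Don't let one early control collection serve for both ages, because the fetal weight difference reverses by day 18.5. At each age, compare within litters and then between crosses, where your sample size is the number of dams.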